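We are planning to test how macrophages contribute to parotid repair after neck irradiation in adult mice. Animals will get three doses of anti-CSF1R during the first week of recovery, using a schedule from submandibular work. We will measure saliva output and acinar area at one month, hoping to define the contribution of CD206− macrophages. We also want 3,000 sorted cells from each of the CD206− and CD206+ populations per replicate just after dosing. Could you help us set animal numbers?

Find out what that schedule removes from an irradiated parotid before you fix the numbers. Even in the adult submandibular gland, where brief treatment markedly depletes CD11c+CD206− cells, labs do not agree on the fate of CD206+ cells. Elsewhere in the body, the antibody can deplete similar LYVE1+ or Folr2-high macrophages strongly, or even preferentially. Those findings do not establish the parotid response, but they are good reason to allow for losing both.

1. For your provisional request, suppose that each population drops to 5–20% of its yield in irradiated controls. This is an assumption to replace with data.

2. Irradiate eight mice of the same age and sex. Give four your exact antibody regimen and four isotype antibody, then harvest on the intended sorting day. Irradiating both groups separates the antibody's effect from that of radiation.

3. Dissect one parotid per mouse free of lymph nodes, digest it and count both populations by flow with counting beads. Use numbers per gland, since frequencies can mislead when total leukocytes also fall.

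4. Section the other parotid for IBA1 and CD163, checking that CD163 tracks CD206 in this tissue. Sections may reveal cells that flow underrepresents.

5. If both measurements show fewer CD206− cells and preserved CD206/CD163+ numbers, regard the depletion as numerically selective, bearing in mind that blockade could alter the survivors. If both populations decrease, even to different extents, poorer repair cannot be pinned on CD206− cells alone.

6. Apply a safety factor of 1.5 to your 3,000 cells. Divide the resulting 4,500 by each population's sortable yield per treated mouse and round up. The higher answer is your pool size, which you multiply by the number of replicates.

Size the one-month cohort separately from the variability of your repair readouts. Run the eight-mouse pilot first, and if both populations fall, proceed with the study as a test of overall macrophage depletion.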